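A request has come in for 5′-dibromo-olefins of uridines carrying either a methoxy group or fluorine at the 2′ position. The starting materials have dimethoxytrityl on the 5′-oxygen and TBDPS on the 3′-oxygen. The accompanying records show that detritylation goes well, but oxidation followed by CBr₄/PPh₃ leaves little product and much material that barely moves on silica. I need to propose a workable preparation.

Records like these arise when conditions suited to unprotected thymidine are carried over to these uridines. The aldehyde is perhaps trapped by its own uracil, although the byproduct's identity is not established. My remedy is N3 benzoylation before the 5′-hydroxyl is released, so that the hydroxyl escapes acylation. I will allow 3–4 hours in room-temperature pyridine with benzoyl chloride and diisopropylethylamine, at 1.5 and 1.8 equivalents respectively. Detritylation, oxidation and olefination follow in that order. A small run should show whether I get the expected yield of about half across the final two reactions.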